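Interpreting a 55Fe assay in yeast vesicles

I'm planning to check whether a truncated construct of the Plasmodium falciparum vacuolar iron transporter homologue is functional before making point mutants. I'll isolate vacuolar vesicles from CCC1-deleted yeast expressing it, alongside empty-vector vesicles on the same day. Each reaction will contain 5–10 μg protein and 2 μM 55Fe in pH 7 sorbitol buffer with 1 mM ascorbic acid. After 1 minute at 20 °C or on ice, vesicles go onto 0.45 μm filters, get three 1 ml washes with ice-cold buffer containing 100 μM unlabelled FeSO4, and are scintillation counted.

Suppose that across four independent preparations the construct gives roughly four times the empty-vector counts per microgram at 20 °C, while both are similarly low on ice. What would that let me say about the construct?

The obvious reading is that the truncated construct transports iron. Deleting CCC1 removes the main yeast vacuolar iron importer, ascorbate keeps the label as Fe(II), and adding your construct reproducibly raises the counts fourfold over the remaining background.

What could undo that is iron sticking to the outside of the vesicles, since a filter count doesn't distinguish bound iron from internal iron. For binding to explain your result, though, it would have to occur mainly on construct vesicles, largely vanish on ice, and survive three washes containing unlabelled iron at fifty times the labelling concentration.

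Those conditions fit binding poorly. The lipids, yeast proteins and filters that provide nearly all the nonspecific sites are shared with the empty-vector samples, so their contribution is already in your baseline. The expressed protein could add some sites of its own, but Fe(II) binding to exposed sites is generally fast even in the cold, so you would expect the construct to exceed the control on ice too, and it doesn't. Loosely bound surface label should also exchange away in the washes. Transport, by contrast, predicts the whole pattern: a carrier cycles at 20 °C, slows sharply on ice, and leaves iron in the lumen where the cold wash cannot reach it.

The transport reading therefore holds. You could say that the truncated construct is functional and mediates temperature-dependent iron uptake into yeast vacuolar vesicles, reaching about four times the empty-vector level in one minute at 2 μM iron and pH 7. With that reproduced in four independent preparations, it is a sound parent construct for your point mutants.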